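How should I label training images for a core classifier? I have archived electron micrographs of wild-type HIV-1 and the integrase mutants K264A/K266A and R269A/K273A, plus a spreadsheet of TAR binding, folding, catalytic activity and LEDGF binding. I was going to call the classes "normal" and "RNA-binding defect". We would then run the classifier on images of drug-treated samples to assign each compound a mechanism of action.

Your second label would pass an unproven mechanism to every compound. The mutated residues bind INI1/SMARCB1 as well as RNA, and both mutants lose the two interactions to a similar extent. Nothing in your spreadsheet can reveal that. Ask for matched TAR and INI1 (residues 183–304) binding measurements, each background-corrected and divided by wild type. Reserve the RNA label for mutants that lose TAR binding but keep INI1 binding. Expect yours to need the label "abnormal core, shared surface disrupted", and test each compound against both interactions before proposing its mechanism.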